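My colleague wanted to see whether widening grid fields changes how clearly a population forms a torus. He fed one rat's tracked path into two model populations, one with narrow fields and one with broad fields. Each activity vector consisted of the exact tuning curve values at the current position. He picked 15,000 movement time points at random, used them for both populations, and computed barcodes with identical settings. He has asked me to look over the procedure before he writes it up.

Recorded grid cells reveal their torus best at highly active moments, while plain Poisson cells reveal theirs best at random moments, probably because rhythms drive the peaks in one and spike noise drives them in the other. Comparing those two requires both selection rules and an oscillating control. His vectors, however, are exact functions of position. They contain neither rhythms nor spike noise, and the shared draw gives both models the same locations. Random sampling is appropriate here, and he can compare the barcodes and write up the analysis as it stands.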